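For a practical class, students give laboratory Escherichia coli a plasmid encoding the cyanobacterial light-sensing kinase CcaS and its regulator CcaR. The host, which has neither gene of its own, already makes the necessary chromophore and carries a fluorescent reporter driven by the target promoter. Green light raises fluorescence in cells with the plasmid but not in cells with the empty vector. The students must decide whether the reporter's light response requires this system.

Removing half of a two-component system leaves a protein that can cause a defect by itself.

Question 1: When can this mislead?

Answer: It can mislead when a requirement is inferred from single mutants, even complemented ones, because cells lacking both genes might behave normally.

Question 2: Could it explain the unresponsive control?

Answer: No. Those cells contain neither protein, so there is no leftover partner.

Question 3: How should the students proceed?

Answer: They should compare induction between the strains across replicate cultures. A reproducible difference shows that the normal response requires the system in this host.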